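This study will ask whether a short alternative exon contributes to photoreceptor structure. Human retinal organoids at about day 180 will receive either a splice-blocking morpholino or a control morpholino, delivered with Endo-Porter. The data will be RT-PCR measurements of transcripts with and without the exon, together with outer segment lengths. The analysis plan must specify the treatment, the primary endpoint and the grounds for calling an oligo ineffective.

We will give a prescreened oligo weekly at 10 µM with 6 µM Endo-Porter and assess skipping and morphology at week 4. The primary endpoint will be skipped product divided by skipped plus included product, compared with age-matched organoids given control morpholino.

At this age, skipping builds over four weeks. An endpoint of a few days could lead us to abandon a useful oligo or move to 25 µM and above, where toxicity rises. The time course is known for one oligo against PROM1 exon 4 in one cell line, so we will also sample week 1 to check it for our target.

We will not substitute one dose followed by washout, since the rise after a single dose could reflect either delayed action or continued uptake from the medium. The safety of repeated dosing is not established, so lactate dehydrogenase release will be tracked against untreated organoids.

Clearly toxic concentrations will be dropped immediately, as will candidates that stay at control level while another works under identical conditions. An active oligo will be judged at week 4.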